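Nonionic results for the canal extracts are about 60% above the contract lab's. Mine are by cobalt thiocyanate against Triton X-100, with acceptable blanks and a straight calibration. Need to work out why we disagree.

My first suspect is that you and the contract lab are reporting against different standards. Cobalt thiocyanate response depends strongly on ethoxylate chain length, so Triton X-100 equivalents can differ substantially from results against an alcohol ethoxylate. Ask for their method, reference compound and cleanup. If they used LC-MS, they counted only selected compounds, and a higher total from you is expected.

Next is positive interference, which blanks and a straight calibration won't reveal. Cationic surfactants and polyethylene glycols also respond, and the standard method uses sublation and ion exchange to remove interferences. Cationics would probably need to rival or exceed the nonionics in that extract to explain your gap, though anionics can hide them in a cationic dye assay, especially if you pool C18 and carbon eluates. Pass an extract in methanol through anion and cation exchange resins, alongside a Triton control. If only the sample drops, adopt that cleanup. Canal colour or haze can add absorbance too, so centrifuge the organic layer and subtract a sample blank made without cobalt.

Third, their samples may have lost surfactant through filtration or degradation in transit. Compare holding times and preservation, and check your own concentration factor and stock, since a weak stock inflates every result.

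The quickest test is to send them your Triton standard and one split extract, and run their standard yourself. If the standards explain the gap, agree on a common reference. If only the extract disagrees, look at cleanup or method selectivity. If both agree, the difference arose in sampling, storage or extraction.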